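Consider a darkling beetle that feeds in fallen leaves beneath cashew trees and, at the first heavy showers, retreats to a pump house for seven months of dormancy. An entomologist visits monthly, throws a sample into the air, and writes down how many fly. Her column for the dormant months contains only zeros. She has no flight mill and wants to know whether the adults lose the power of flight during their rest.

Start with what produces a recorded flight. The beetle must be able to fly, must be moved to escape, and must choose wings over legs. Thus:

Expected fraction flying = A × M × W.

Here A is the fraction able to fly, M is the fraction of those that try to escape, and W is the fraction of those that do so by air.

The count approaches A only when M and W are both near one. During dormancy, M for a throw can be zero, which gives a column of zeros whatever A may be. Throwing more beetles cannot repair that.

The chief task is therefore to raise M. Food and light may have no pull, but beetles that shelter from rain can go on fleeing wetness while dormant. To raise W, surround the wet surface with water. The steps follow from these two needs.

1. Put an earthen tile in a plastic tray, clear of the walls. Add water to cover half the tile, leaving its top wet and exposed.
2. Time takeoffs in a pilot with dormant adults, and set a cutoff comfortably past the slowest. Hold the cutoff, water level and time of day constant.
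3. Place about 20 randomly collected beetles on top. Run them singly if independence matters, since neighbors may set each other off.
4. Record fliers, stayers and water entries separately, and divide fliers by the total tested.
5. Repeat every month until after arousal.

Since M and W remain unknown, the result estimates a lower bound on A, and it says nothing about endurance. The support is qualitative and limited to one tropical species, so compare throwing and the tile on separate groups. If both yield zeros, check the apparatus with active beetles and try another escape stimulus. A claim of muscle degeneration requires dissection.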